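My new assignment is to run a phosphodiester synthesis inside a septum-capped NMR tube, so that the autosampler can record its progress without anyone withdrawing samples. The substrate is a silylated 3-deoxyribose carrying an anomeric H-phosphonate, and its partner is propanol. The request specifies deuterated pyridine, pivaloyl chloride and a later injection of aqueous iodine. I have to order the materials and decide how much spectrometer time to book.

Deuterated pyridine is still a nucleophile. It could push the activated phosphorus group off this reactive sugar, leaving me watching substantial N-glycosyl pyridinium formation. I will order hindered 2,6-lutidine for the coupling and the iodine injection alike, and lock on a sealed capillary.

That means booking periodic ³¹P spectra over about a day, then cooling the tube and oxidising when coupling finishes. I anticipate isolating something like 40%, although that figure is borrowed from another sugar and my first tube will have to test it.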